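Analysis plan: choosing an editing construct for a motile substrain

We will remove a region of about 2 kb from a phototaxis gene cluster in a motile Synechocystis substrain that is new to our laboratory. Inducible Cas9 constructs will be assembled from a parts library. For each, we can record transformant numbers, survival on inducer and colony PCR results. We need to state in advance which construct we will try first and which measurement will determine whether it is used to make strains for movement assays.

The primary outcome will be the number of colonies lacking the wild-type allele divided by the number genotyped. Transformant yield will be secondary, because ranking on it can favour constructs too weak to edit. In PCC 6803, a degradation tag on Cas9 permits easy edits but can prevent a 2 kb deletion that untagged Cas9 achieves, probably by leaving too little enzyme after induction.

Our first construct will therefore place untagged Cas9 after Ptrc, its full-length leader and riboswitch B, on RSF1010 with the repair template and a weakly expressed guide. This is the more versatile design in that background, although some sites yield no edits. Its performance across substrains is not established, so we will verify it in ours.

Transformants will be selected without inducer and plated fresh on 0.25 mM theophylline. Green, unbleached colonies will be sampled after 10–14 days. Mixed genotypes will count as incomplete. Survival will not be grounds for rejection; where it is high, we will compare genotypes from induced and uninduced plates. We will advance the construct if it delivers fully edited clones.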